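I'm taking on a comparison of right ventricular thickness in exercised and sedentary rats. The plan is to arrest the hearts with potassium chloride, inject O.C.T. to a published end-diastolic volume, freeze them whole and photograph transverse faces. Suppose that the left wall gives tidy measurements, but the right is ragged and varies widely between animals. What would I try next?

Before asking for more animals, I should notice that I'd be freezing a bag already filled to its natural limit. Ice needs more space than the water it came from, and a frozen bag can no longer stretch to supply it. Thin regions should suffer before thick ones.

That would fit a good left wall beside a poor right one. The medium could be splitting the right ventricle, leaving me to measure displaced edges. I might call the scatter biological and miss an effect of exercise.

Small bird hearts are known to rupture there during freezing, probably through this combination of swelling and stiffening. Even a single predicted stroke volume can do it. Half a stroke volume, about 0.47 mL for a 5 g bird heart, preserves both wall and cavity, and is only about a third of an end-diastolic fill. Whether rats behave alike needs checking, and I shouldn't borrow a bird's volumes.

I would first look for medium lying outside the right wall. Then I'd take a stroke volume appropriate to our rats, put half of it into each ventricle of a few spares, and freeze them as before. If overfilling is responsible, their walls should be continuous. Further tears would send me lower, while collapsed cavities would have me check for leaks before adding more. Both groups would then get the same fraction.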